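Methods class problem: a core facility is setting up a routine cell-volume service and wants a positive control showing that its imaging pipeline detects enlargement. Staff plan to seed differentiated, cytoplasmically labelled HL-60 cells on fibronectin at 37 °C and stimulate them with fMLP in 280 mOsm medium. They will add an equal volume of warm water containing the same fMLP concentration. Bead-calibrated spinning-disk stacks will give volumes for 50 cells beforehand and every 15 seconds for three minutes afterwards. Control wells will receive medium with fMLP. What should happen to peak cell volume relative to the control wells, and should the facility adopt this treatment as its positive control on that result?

Adding an equal volume of water takes the medium from 280 to about 140 mOsm while leaving fMLP unchanged. A perfect osmometer would double its volume. If I allow roughly 30% for osmotically inactive material, the ceiling is about 1.7 times baseline, and I expect the real peak to fall somewhat below that.

If this control let the facility down, my first suspect would be regulatory volume decrease, with cells shedding potassium and chloride and shrinking before anyone saw the peak. But water enters over tens of seconds, whereas recovery takes minutes. Stacks every 15 seconds for three minutes should catch the maximum or come close to it, even if regulation trims its height.

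Next I wonder about fMLP, which itself swells neutrophil-like cells through sodium-proton exchange, by something like 10 to 15% as I recall. That is well below the expected osmotic response, and the control wells receive the same stimulus and the same disturbance from liquid addition. Warm water avoids a temperature step, and half-strength medium for three minutes should not cause appreciable lysis.

Could the pipeline report enlargement for the wrong reason? These cells crawl and change shape, but full stacks measure volume rather than footprint, and they move little during a fast spinning-disk acquisition. Swelling dilutes the cytoplasmic label, which could shift a segmentation boundary, but with a fixed threshold that would tend to understate the increase. The refractive index change from diluting the medium is tiny. Neither effect plausibly creates or conceals a change of tens of percent, and 50 cells, each with its own baseline, give ample precision.

I expect peak volume to rise clearly above that in control wells, probably by several tens of percent. I see little risk of that result misleading anyone about whether the pipeline detects enlargement, and I would adopt the treatment as planned.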